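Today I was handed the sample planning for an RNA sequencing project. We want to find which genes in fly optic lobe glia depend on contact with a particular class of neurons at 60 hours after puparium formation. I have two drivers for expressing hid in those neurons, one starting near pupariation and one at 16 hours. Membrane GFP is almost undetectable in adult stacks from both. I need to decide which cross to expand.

Most people would take either, trusting the adult images. But Hid removal can take days, leaving perhaps half the membrane over 50 hours after onset. I could end up sequencing glia that still touch those neurons.

That estimate has little data behind it, so I will image both crosses at 36, 48 and 60 hours. I will divide mean GFP by mean neuropil counterstain at matched positions and depths, then calculate loss as 1 − (mean ablated ratio / mean same-age control ratio). I will expand whichever cross clears most through that period without disturbing tissue organization.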